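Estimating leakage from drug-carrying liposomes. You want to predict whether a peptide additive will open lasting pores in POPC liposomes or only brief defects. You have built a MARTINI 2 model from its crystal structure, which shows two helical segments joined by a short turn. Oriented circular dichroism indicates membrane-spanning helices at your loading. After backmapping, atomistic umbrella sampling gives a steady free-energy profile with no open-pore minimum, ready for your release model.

A release model built on this profile could wrongly rule out lasting pores. Copying the crystal turn removes helical dihedral restraints, letting peptides enter as U shapes that support the pore poorly. Straightening can take microseconds, so they outlast atomistic windows and can add tens of kJ/mol while the profile looks converged.

Rebuild with every residue assigned as helical, as your spectra support. The atomistic peptide can still bend. Keep the turn only with evidence of sharp bending inside pores.

Let ξ be the smoothed fraction of transmembrane cylinder slices containing water or phosphates. With peptides on one leaflet, pull to ξ = 0.7 over 50 ns and hold for 5 µs. Once peptides line the defect, advance to 1 in steps of 0.1, holding each for 500 ns. Equilibrate each extracted window for 500 ns, backmap, and resample in three replicas.

This default rests on one peptide, and results elsewhere are mixed. Count spanning and U-shaped peptides before and after backmapping, and test your release prediction against measured leakage.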